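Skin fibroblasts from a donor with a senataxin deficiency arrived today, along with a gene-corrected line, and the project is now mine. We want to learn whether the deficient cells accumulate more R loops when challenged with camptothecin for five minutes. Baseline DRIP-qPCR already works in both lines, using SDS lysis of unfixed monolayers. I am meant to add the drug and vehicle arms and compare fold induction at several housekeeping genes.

I recommend adding a 15-minute drug-free rest between the challenge and lysis in all four arms. I will aspirate, wash with PBS, incubate in prewarmed medium at 37°C, and only afterward scrape into SDS/proteinase K.

Our baseline protocol works because untreated cells carry little trapped topoisomerase I. With camptothecin present, detergent would catch many enzymes before they rejoin the strand. The leftover nicks seem to destabilize neighboring hybrids during purification, so both lines could look unresponsive even if they really differ. Vehicle samples would not share that loss.

For each line, fold induction will be the drug-to-vehicle ratio after I divide each gene's percent input by that of a hybrid spike-in added before immunoprecipitation.

I cannot assume that timing from cancer cells suits fibroblasts. I will compare rested and immediately lysed dishes, and use SDS/KCl precipitation to check that complexes clear in both lines. The genotypes might also remove hybrids at different rates during the rest, so any claim about the five-minute point itself needs R-ChIP on cells fixed right then.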